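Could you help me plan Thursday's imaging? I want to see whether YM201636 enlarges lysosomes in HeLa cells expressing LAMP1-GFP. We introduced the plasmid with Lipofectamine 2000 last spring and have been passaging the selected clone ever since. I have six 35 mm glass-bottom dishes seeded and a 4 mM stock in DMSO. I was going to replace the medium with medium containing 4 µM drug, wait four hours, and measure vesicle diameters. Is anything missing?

Your single medium change is fine. Extra handling is needed when cells have recently met a transfection reagent, because YM201636 can precipitate with the residue. Those cultures need at least three washes in complete medium before dosing. Your clone last saw Lipofectamine in the spring and has been passaged since, so you can treat it as you would any other HeLa culture.

1. Assign three dishes to drug and three to vehicle. Confirm that they are healthy and similarly confluent, and take a few baseline images.
2. Warm two 7 mL portions of complete medium. Mix 7 µL of your stock into one, giving 4 µM drug and 0.1% DMSO. Mix 7 µL of DMSO into the other.
3. Aspirate each dish and immediately add 2 mL of the appropriate medium. Note the time, and stagger the dishes so that each reaches the microscope after the same exposure.
4. Return them to the incubator for four hours.
5. Look at cell health and vacuolation in transmitted light. Vacuoles should be easy to see at this dose.
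6. Image GFP at 37 °C with identical settings throughout, alternating drug and vehicle dishes. Choose fields by a fixed pattern so that you do not favour the most striking cells.
7. Measure LAMP1-positive vesicles with the treatment labels hidden. Summarize diameters per cell and then per dish, bearing in mind that the smallest vesicles may approach your resolution limit.
8. Repeat on separate days, and use those independent experiments as your replicates.

LAMP1 marks late endosomes as well as lysosomes, so describe the result as a change in LAMP1-positive compartments. If you later use a reagent to deliver siRNA or another plasmid to this clone, add the washes then. For Thursday, go ahead as planned.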